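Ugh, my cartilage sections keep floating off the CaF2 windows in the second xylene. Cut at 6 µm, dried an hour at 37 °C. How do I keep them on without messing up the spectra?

Most likely the sections aren't dry enough. Cartilage holds water, and any trapped underneath leaves nothing gripping the window once the wax dissolves. Drain them upright, then dry overnight at 37 °C, or for 48 hours if you can.

For the next batch, I'd also do the following:

- Clean the windows with ethanol and then distilled water, since grease weakens adhesion.
- Float the sections on plain distilled water at 40 to 45 °C until flat, because solvent gets under wrinkles.
- Dewax with the windows lying flat, using two or three 5 minute changes without agitation. Pipette the xylene on and off beside the tissue.

If they still lift, add 30 minutes at 60 °C after drying, warming and cooling gradually because CaF2 cracks with thermal shock. Heat can affect collagen, so compare the amide bands and the 1338 cm⁻¹ band with an unbaked section, then treat all samples alike. Avoid gelatin and albumin adhesives, which add their own protein bands.

As a fallback, measure in wax and correct for paraffin with EMSC, excluding roughly 2800 to 3000 and 1360 to 1480 cm⁻¹. Try a couple of spare sections first, and give any you've already mounted the overnight drying too.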